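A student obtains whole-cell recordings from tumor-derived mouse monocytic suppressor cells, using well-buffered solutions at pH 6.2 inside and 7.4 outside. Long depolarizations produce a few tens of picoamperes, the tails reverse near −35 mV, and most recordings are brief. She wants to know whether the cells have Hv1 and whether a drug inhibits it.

**Does missing the predicted reversal of about −70 mV rule out Hv1?**

No. Leak reverses near zero and pulls very small tails toward that value. Demanding Nernstian reversal or large amplitudes would throw away real proton currents.

**How should she measure the current?**

From −80 mV, she should sweep between −60 and +150 mV in two seconds, every 10–15 seconds, limiting time at stressful voltages. For each trace, she fits a line to the straight, subthreshold portion between −60 and −30 mV and subtracts it everywhere. Her readout is the current near +145 mV, averaged across two or three stable traces.

**What would establish identity and inhibition?**

Lowering bath pH to 6.4, 6.2 and 5.7 should reversibly reduce current and raise threshold by around 40 mV per unit. ClGBI at 200 µM, given last, should remove roughly three quarters. Neither that blocker nor small tails can settle identity alone. She reports the drug's plateau current as a fraction of baseline at pH 7.4, alongside time-matched vehicle, remembering that slower gating can look like block.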